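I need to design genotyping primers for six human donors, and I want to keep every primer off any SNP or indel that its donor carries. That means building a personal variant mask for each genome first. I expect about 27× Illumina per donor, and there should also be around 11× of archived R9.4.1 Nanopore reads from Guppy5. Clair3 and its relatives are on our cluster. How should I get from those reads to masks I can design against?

My habit would be to put every read into Clair3-MP, but at these depths that should leave me with two to three times the error of Clair3 on the short reads alone. Indels are the particular weakness. A missed one could sit under a primer and make an allele drop out, while false calls would rule out usable sites.

So my masks should start from Illumina-only calls. Other labs' results are mixed, which makes a check of my own worth the time. I'll find a truth genome that wasn't used in training and has reads from our chemistry, then cut one chromosome down to 27× and 11×. I'll call each platform with my best tool for it, and then both together. I want SNP and indel scores kept apart, for the whole chromosome and for the kinds of regions my primers will occupy.

The number to look at is (1 − joint F1)/(1 − best single-platform F1). If it hovers around one, I'll subsample again. Unless it is below one for both variant types in those regions, I'll design against the Illumina-only masks.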